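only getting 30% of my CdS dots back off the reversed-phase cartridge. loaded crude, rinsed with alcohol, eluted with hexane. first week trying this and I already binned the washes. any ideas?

My best bet is that the dots are still on the cartridge, so keep it. Look under a UV lamp for a glowing band, or in daylight for yellow, though small or quenched CdS can be hard to see.

1. Leftover alcohol may be preventing redispersion, especially methanol, which mixes poorly with hexane. Push it out briefly with nitrogen, soak in hexane for five minutes, then elute with five bed volumes.
2. The dots may have lost ligands or lodged in the packing. Try toluene with about 1% of your capping ligand. If that works, shorten the alcohol rinse next time. If they stay stuck, try nonporous C18 glass beads.
3. They may have escaped during loading or rinsing, particularly if the cartridge looks clean. Ethanol or isopropanol can dissolve the oil that helps hold dots on the packing. Load half as much, slowly. If your crude is in octadecene, condition, load and rinse with methanol, which leaves an oily film, and use ethanol only as a short final rinse. This suits glass beads, but porous packing may differ, so watch the waste.

Binning the washes only costs you one small repeat. Keep the flow-through, washes and eluate separately, and compare exciton absorbance times volume with the crude, allowing for dilution. Spin down cloudy fractions and redisperse them in hexane first. Make sure the diluted crude is clear too, since haze or absorbing precursors make recovery look falsely low.

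If you need material meanwhile, precipitate with acetone, centrifuge and redisperse in hexane.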